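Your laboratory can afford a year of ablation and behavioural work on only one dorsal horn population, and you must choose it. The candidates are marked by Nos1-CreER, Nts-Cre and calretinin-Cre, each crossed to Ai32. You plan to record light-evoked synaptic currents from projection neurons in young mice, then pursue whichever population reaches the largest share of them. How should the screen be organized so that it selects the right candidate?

Establish that light fires each population before comparing response rates. Otherwise the screen may select the easiest cells to stimulate and reject a well-connected population.

One week after tamoxifen, Nos1-CreER;Ai32 neurons give only subthreshold responses to brief, modest flashes. Constitutive expression does not ensure reliable firing either. Nts-Cre cells in unsliced cord at 1.3 mW/mm² follow 0.1 Hz but often fail at 2 Hz, whereas calretinin cells in slices with 16 mW light follow 10 Hz. Whether cell type, illumination or preparation explains this is unknown, so test all three on your own rig.

1. Schedule Nos1 recordings about three weeks after tamoxifen, when photocurrents are much larger. Induction at P14 and recording at five weeks is suitable. Match the ages of the other lines.

2. Choose one preparation and light setting for the screen. Under those conditions, patch labelled neurons from every line and measure spike success over ten 5 ms pulses at each of 0.1, 2 and 10 Hz.

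3. In the same neurons, record photocurrent at −70 mV during a 500 ms light step.

4. Where currents are tiny and spikes absent, retest later or try more light, and repeat the spike count at any new setting. Where currents are large but firing is poor, do not rely on a longer wait. Where failures are confined to higher rates, exclude those rates.

5. Screen projection neurons with ten 5 ms pulses at 0.1 Hz. Mark short, invariant latencies as candidate direct inputs, and confirm them with tetrodotoxin plus 4-aminopyridine.

6. Tabulate the fraction of connected targets beside presynaptic spike success. Clear opsin-dependent responses from a poorly driven line still demonstrate input, but its fraction is only a lower bound.

Commit the year's work using a ranking of populations that demonstrably fire, and retest any poorly driven candidate before eliminating it.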